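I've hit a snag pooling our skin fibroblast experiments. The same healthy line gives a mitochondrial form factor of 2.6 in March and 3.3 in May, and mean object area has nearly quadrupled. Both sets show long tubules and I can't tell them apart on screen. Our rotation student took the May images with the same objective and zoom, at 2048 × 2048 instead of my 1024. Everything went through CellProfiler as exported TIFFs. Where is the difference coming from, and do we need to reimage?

The difference is almost certainly pixel size, and you shouldn't need to reimage. At the same objective and zoom, 2048 × 2048 halves the pixel width. CellProfiler measures in pixels, so the same mitochondrion has four times the area.

Form factor is unitless, but it still depends on sampling. Finer pixels capture more edge detail and noise, lengthening the perimeter. Your smoothing, threshold windows and diameter limits also covered half the physical distance in May, which can admit small specks and may explain why area didn't quite quadruple.

1. Confirm in the original microscope files that the May pixels are half as wide, since exported TIFFs often lose calibration. Compare bit depth, pinhole, gain and export scaling while you are there.

2. Bin copies of the May images 2 × 2 in Fiji, using the Bin command under Image, then Transform, with Average selected. Enlarging the March images would not create the missing detail.

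3. Run the binned images through the unchanged March pipeline, starting with a few healthy controls. Area and form factor should both move close to the March values. Simply dividing area by four would leave the segmentation differences in place.

4. Compare mask overlays from both months, then reprocess every May condition the same way.

A small gap may remain because binning changes noise, and passage number and confluence affect fibroblast networks. Include experiment as a blocking factor when pooling, or express each line relative to that session's healthy control. If a large gap remains, re-export both sets from the originals without contrast scaling. I would reimage only if that fails and you find something irreversible, such as saturation or a very different pinhole.

Before writing up, check your formula. CellProfiler's own FormFactor runs from about 0 to 1, so your values are presumably its reciprocal, and both months must be inverted at the same stage, ideally per object before averaging.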